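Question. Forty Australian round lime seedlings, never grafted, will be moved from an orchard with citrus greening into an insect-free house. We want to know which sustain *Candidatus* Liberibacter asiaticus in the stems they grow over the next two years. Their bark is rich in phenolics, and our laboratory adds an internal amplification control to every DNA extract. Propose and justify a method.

Model answer. Phenolics might inhibit PCR, but the internal control would expose that.

A subtler issue is inferring local activity from a marker that can be carried in. In worms, an antibody fragment meant to mark surface receptors follows them inside, where it probably supplies much of the glow. Likewise, scion stems on infected rootstocks can test positive, probably through continual delivery, despite negative leaves and no transmission. Those plants must be judged by leaves, regrowth and budwood grafts.

Continual delivery, however, needs an attached source. These seedlings have neither an infected rootstock nor an inoculum graft, and no insects will resupply them. A signal persisting through successive new growth reflects their own infection.

Ordinary stem qPCR is therefore suitable. Sample new bark periodically with routine controls, score Ct up to 34 as positive, and report the consistently positive seedlings.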